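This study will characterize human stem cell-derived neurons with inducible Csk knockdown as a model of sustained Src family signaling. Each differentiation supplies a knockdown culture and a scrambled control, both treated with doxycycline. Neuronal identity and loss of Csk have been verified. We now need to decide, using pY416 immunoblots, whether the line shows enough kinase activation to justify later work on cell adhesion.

Kinases associated with the cell surface will be isolated before pY416 is measured. Csk restrains the plasma membrane pool, so an unfractionated extract dominated by unresponsive kinase could lead us to discard a useful line.

Living cultures will receive sulfo-NHS-biotin (0.5 mg/mL, 30 minutes, 4°C), followed by a glycine quench and extraction in 1% Triton X-100 with inhibitors. The buffer will be SDS-free to preserve the complexes linking intracellular kinases to labeled proteins. Streptavidin eluates and their reserved inputs will share a membrane, loaded in constant proportions within the linear range.

Each differentiation will contribute one value: the eluate-to-input pY416 ratio for knockdown divided by that for control. A one-sample t test will compare these values with one. We will not normalize to N-cadherin or L1-CAM, whose surface levels can rise with kinase activity.

The approach comes from mouse cortical cultures and may not transfer. Pilot differentiations will therefore examine eluate and input individually. If both increase, the ratio may miss widespread activation, and whole lysates may be adequate.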